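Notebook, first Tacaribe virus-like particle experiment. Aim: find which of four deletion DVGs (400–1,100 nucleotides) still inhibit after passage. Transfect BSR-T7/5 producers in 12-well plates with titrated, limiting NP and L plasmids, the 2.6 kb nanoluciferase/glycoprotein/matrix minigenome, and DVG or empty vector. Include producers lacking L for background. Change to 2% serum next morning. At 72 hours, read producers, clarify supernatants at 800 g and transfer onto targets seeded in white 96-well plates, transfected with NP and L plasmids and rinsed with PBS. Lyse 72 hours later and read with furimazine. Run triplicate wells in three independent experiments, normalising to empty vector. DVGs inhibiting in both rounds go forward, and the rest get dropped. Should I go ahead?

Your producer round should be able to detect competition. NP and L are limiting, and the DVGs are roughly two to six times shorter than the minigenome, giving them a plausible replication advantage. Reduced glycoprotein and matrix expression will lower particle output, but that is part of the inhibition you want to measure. The second round needs the same scrutiny: would that advantage still cost the minigenome anything in your targets? They are transfected with NP and L, and nothing says those doses are limiting. A short genome can suppress a longer one by taking machinery it needs, so a generous supply may let both be copied. Even if fewer minigenomes arrive, 72 hours of assisted amplification could let them catch up with the control. Both effects push the ratio towards one, and your rule would then drop a DVG that really does inhibit after passage. Three independent experiments would simply repeat the bias.

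Can you do without the helpers? The particles carry minigenomes already associated with NP and polymerase, so untransfected cells should make some reporter, and nanoluciferase gives you a good chance of detecting it. That needs confirming in a first experiment.

I would therefore divide each supernatant between targets given no plasmids and targets given NP and L, reading both at 72 hours against their own empty-vector controls. Base the shortlist on the untransfected cells. As the one precaution, include a short dilution series of empty-vector supernatant on those cells, and trust a negative result only if the signal tracks input and clearly exceeds that from producers lacking L.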